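# Choosing an Agrobacterium strain for cotton promoter assays

## Signal and stress rise together

In transient GUS assays in cotyledons of immersed upland cotton (TM-1) seedlings, LBA4404 gives about four times the activity of EHA105 and ten times that of GV3101. Borrowing GV3101 from tobacco protocols can therefore cost about 90% of LBA4404's signal, although GV3101 is adequate for GFP localization.

Inoculation also raises the wound marker GhWRKY40 above wild-type levels: roughly sevenfold with LBA4404, fourfold with EHA105 and twofold with GV3101. Denser bacteria and later harvests raise signal too, and affect the marker about as much as strain does.

Why LBA4404 gives more signal is unknown. The ranking rests on one promoter, GhGPX1, which might itself respond to infection, so others could gain much less. It is not established for weak promoters, true leaves or syringe infiltration.

## Inoculating seedlings

These conditions are for EHA105.

1. Prepare half-strength MS (pH 5.8) with 3% sucrose and 165 µM acetosyringone, and degas it.
2. Soak surface-sterilized, seven-day-old seedlings in this solution for two hours, then apply vacuum (0.7 kg/cm²) for two minutes. Including bacteria during the vacuum kills seedlings.
3. Resuspend bacteria at OD600 0.8–1.0 in the same solution plus 0.01% Tween 20, which raises signal without further inducing the marker. Silwet L-77 at 0.03–0.05% strongly raises both.
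4. Shake seedlings in the suspension for five hours at 25 °C and 120 rpm, then wash twice.
5. Grow them on solid half-strength MS with 50 µg/mL each of kanamycin and rifampicin, under 16-hour days at 26/20 °C. Omit cefotaxime, because plating directly onto it abolishes staining.
6. Harvest on day five, because the marker roughly doubles by day seven.

## Measuring promoter activity

Expect about 60% of seedlings to transform with EHA105, so inoculate spares and never call a promoter inactive from one blank seedling. Use intron-containing GUS to exclude bacterial expression. Report 4-MU produced per minute per milligram of protein, minus a promoterless control in the same strain. Measure GhWRKY40 against GhUBQ7 by qRT-PCR, calculating induction over mock-inoculated seedlings as 2^(−ΔΔCt).

## Settling on one strain

Compare LBA4404 and EHA105 using your weakest construct, 35S intron-GUS, and promoterless and mock controls, with at least three seedlings each. If EHA105 clears background, keep it. Otherwise, if LBA4404 boosts both constructs similarly, use it where its marker induction is tolerable. If it boosts only yours (suggesting infection-driven expression) or doesn't boost yours, keep EHA105.

If you cannot run this comparison, use EHA105 with Tween 20, switching to LBA4404 only when signal is limiting and stress would not confound your question.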